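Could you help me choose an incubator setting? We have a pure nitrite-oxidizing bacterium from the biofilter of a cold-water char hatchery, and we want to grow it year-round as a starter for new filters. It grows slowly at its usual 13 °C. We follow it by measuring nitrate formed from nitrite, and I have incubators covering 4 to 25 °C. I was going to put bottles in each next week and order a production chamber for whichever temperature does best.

Hold the order until the winner has kept its pace through at least three passages. Production means repeated subculture, and a cold-adapted nitrifier may race through one batch at a temperature that wears it down over later ones. The evidence is slim and comes from ammonia oxidation, so treat this plan as a check on whether your organism behaves that way.

1. Inoculate triplicates at every temperature from the same active stock, using your usual medium and a 20% inoculum taken when about two thirds of the substrate is gone. Assay the nitrate carried over at the start.

2. Use steps of 2–3 °C near and above 13 °C. Sample the warm bottles about twice a week and the cold ones every two to four weeks.

3. Take each rate from the straight portion of ln(nitrate) versus time, and note the final nitrate. If warmer bottles quit sooner with less product, they are inhibited, however well they began.

4. Keep subculturing the front-runner, the settings on either side and a 13 °C reference, always at the same nitrate concentration and dilution. This step matters most. Each passage gives only about 2.3 doublings, and slowing can continue into the third, so don't accept the second as acclimated.

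5. Chart rate by passage. Drop settings where rate or final nitrate keeps slipping against the reference, and continue if you can't tell. Leave curve fitting until the rates settle.

6. Choose the fastest setting that holds steady, even if it is also the warmest one that does. List short-lived activity separately so nobody mistakes it for a usable setting. If nothing slips, your original winner is fine.

Allow a year or more if you also want the cold end characterized. Compare small nitrate gains there with sterile medium, rule out evaporation, and count cells before telling anyone the starter grows at either extreme.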